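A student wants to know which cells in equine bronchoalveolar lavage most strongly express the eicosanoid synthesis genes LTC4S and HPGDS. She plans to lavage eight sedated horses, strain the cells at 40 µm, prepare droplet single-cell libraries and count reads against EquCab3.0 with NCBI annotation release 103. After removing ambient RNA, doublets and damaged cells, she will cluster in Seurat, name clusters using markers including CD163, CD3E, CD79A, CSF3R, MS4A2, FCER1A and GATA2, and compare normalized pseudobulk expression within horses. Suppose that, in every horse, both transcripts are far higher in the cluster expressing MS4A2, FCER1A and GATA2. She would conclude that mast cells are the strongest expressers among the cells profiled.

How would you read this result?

I start with what collection does to these cells before any RNA is counted. Sedation and saline lavage could alter mast cell activation, and handling can induce stress genes. Yet degranulation mainly releases stored mediators, and I see little reason for brief handling to create a large, cell-specific excess of both LTC4S and HPGDS in every horse. The 40 µm strainer removes mucus, clumps and perhaps giant macrophages, but single leukocytes pass through, so it should affect proportions more than expression.

Droplet lysis also releases granulocyte RNases, which can leave eosinophils poorly captured or discarded as damaged. Because eosinophils make cysteinyl leukotrienes, that would undermine a claim about every cell in the airway. Her claim covers only the cells profiled, so it survives.

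Could the cluster be misnamed? Basophils share MS4A2, FCER1A and GATA2, and can express both target genes. However, mast cells are a regular component of equine lavage, whereas basophils are not expected in appreciable numbers. A few admixed cells are unlikely to drive the result in all eight horses. The naming is also not circular, since neither target is among the identifying markers.

Incomplete annotation of horse transcript ends can lose reads, but both genes were detected, and each is compared with itself across clusters. Ambient RNA would tend to flatten the contrast, and both it and doublets have been addressed. Normalization means she is measuring each gene's share of a cell type's transcripts, which is a reasonable meaning of expression strength, and she makes no claim about eicosanoid output.

I would go ahead as planned and accept that mast cells are the strongest expressers of LTC4S and HPGDS among the cells profiled. The risk of an artefact producing this pattern seems low, and I am quite confident in her reading.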